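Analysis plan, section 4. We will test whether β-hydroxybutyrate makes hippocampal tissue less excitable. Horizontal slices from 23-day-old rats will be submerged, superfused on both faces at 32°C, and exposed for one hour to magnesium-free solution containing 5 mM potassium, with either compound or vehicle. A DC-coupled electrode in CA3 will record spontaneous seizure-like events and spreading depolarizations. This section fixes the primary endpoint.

The primary endpoint will be the proportion of slices with seizure-like events, expected in roughly three quarters of controls. Spreading depolarization will be logged descriptively. In this solution, submerged rat slices rarely produce it, even when young and superfused on both faces, so its absence under treatment would not demonstrate protection.

Any follow-up on spontaneous spreading depolarization will use mouse slices, in which we expect it about 80% of the time with two-sided flow, against 20% with top-only flow. These expectations rest on limited evidence, so a vehicle-only pilot will check them.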